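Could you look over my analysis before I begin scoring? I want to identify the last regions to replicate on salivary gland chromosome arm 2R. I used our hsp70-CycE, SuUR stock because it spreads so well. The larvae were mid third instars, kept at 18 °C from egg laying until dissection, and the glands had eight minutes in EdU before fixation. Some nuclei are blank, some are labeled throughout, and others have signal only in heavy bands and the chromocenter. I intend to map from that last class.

A quick verdict that your mixed patterns show failed synchronization would throw away the nuclei you need. That concern applies when hsp70-CycE is induced at 37 °C to study initiation. Entry is then scattered, and the remedy is a 35 °C pulse in larvae nearing pupation. Your animals stayed at 18 °C and received no shock. You are seeing ordinary asynchronous endocycles, which are the right material for late replication.

Go ahead with your plan. Sort well-spread nuclei by pattern, using the other chromosome arms to judge stage, and retain those with label limited to heavy bands and the chromocenter. Identify the labeled regions of 2R on the cytological map, and record which remain positive as the overall number of sites dwindles. Those persisting longest are the last to finish. Check that the order agrees across several larvae.

State the genotype when you report the map, because SuUR affects replication in these regions. Your existing slides are suitable, and there is no reason to add a heat treatment.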